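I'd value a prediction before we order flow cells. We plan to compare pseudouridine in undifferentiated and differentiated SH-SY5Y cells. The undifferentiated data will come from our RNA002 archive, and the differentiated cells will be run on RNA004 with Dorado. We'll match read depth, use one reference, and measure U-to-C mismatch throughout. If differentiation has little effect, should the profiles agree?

They may differ dramatically. Your measure is an error rate, which reflects the apparatus as much as the sample. When one group is read on apparatus that errs less, technical progress looks like biological loss.

Here the differentiated cells get the better reader. RNA004 can leave only a few percent mismatch at fully modified sites, so you could report that differentiation strips away most pseudouridine when nothing has changed. The loss of miscalls varies between labs' reports, so check it by running undifferentiated RNA on RNA004 and comparing it with your archive.

Use that new run as your baseline, too, with both cell states on the same chemistry and model. Neither require mismatch nor count Cs as modified. For non-variant sites with 20 or more valid reads, subtract from Dorado occupancy the false-positive rate of the matching 9-mer in unmodified in vitro transcripts. Compare sites reaching 20% in either state, and reserve high confidence for those with independent support. Apply this scoring only to the RNA004 runs.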